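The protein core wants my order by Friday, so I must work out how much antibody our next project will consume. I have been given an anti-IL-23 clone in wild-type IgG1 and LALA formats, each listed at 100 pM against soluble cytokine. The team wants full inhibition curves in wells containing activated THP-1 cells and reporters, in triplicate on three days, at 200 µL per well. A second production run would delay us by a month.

First I need to raise my LALA estimate to 5-20 times baseline, because the top dose determines the order. Keeping it at 100 pM and expecting the wild type to improve would leave me short. Antibody apparently struggles more with cytokine emerging continuously beside reporters than with a premixed pool. CD64 anchoring offsets that difficulty, so I expect wild type near 100 pM and LALA at 0.5-2 nM.

1. I will start twelve threefold dilutions at 200 nM, which is 100 times my highest estimate. For a 150 kDa IgG, that is 30 µg/mL, or 6 µg in the top well. A series consumes about 9 µg, so nine need 81 µg. I will order 250 µg per format to cover controls and pipetting losses.
2. I will remeasure both baselines by premixing with conditioned medium, using the same reporters.
3. I will prime THP-1 cells overnight in 10 ng/mL IFNγ and verify CD64. Each well gets 250,000 producers and 20,000 reporters, with antibody and 8 µg/mL R848 added together.
4. I will read at the peak of an antibody-free time course, probably around 16 hours.
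5. I will fit four-parameter curves, require both plateaus, and average log IC50s across days. My report will give each format's shift from baseline and the ratio between formats.
6. I will check that this matched Fc pair separates only in co-culture, and measure IL-23 transcripts for changes in production. Blocking CD64 should move wild type toward LALA if anchoring is responsible, although that prediction still needs testing.

These estimates are good enough for ordering, but they rest on one cytokine and one producer line, and the explanation is inferred. I would not expect the wild-type advantage without Fc receptors. Human IgG could also reduce it compared with bovine serum, and it establishes no clinical benefit.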